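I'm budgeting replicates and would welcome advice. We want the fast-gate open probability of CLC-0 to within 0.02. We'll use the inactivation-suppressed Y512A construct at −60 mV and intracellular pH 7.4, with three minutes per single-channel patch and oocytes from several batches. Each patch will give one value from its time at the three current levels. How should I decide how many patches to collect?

Before counting patches, notice that each value assumes a mutation has abolished something it may merely have reduced. When little activity is needed to shift a readout, the remainder matters. A badly crippled biotin-synthesis enzyme, if overproduced, can still keep E. coli growing, because the cells need so little biotin.

Your tolerance is similarly easy to exceed. If leftover slow-gate closures take up 10% of the time, a true 0.60 reads as 0.54. That is three times your allowance, and more patches will only tighten the error bars around the wrong mean.

Y512A does inactivate often in your conditions, and some closures, lasting under 200 ms, hide in the tail of the fast ones. Move to the much cleaner C212S, or first strip out every zero-current event longer than five fast closed-time constants, about 50 ms, subtracting it from total time too. Do this on a few pilot patches, and see whether cutoffs from four to ten time constants move the answer appreciably. Then take the standard deviation, s, of the corrected values, and budget at least (2s/0.02)² patches.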